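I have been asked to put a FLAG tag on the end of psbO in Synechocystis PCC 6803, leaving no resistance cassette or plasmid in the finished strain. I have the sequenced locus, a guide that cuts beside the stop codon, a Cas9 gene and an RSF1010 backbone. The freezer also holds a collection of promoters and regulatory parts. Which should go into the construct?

My instinct is to minimize Cas9, since leak kills transformants. But it must cut roughly twenty chromosome copies once induced, so I need a strong promoter behind a tight switch. I'll use Ptrc, its 5′ UTR, the constant region and theophylline riboswitch B, inducing with 0.25 mM theophylline. PconII designs tend to edit poorly, and riboswitch C is weak yet leaky. Evidence is limited, so I'll check for plentiful uninduced transformants, heavy induced killing and edited survivors. The backbone persists without selection, so I'll add PnrsB driving LVA-tagged MazF and cure on nickel.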